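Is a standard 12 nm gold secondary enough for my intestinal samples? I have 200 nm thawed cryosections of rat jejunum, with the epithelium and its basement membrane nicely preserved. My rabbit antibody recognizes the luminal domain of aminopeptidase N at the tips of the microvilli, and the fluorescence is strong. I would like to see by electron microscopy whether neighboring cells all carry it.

Gold particles appear wherever the conjugate can reach a bound primary. Inside dense matrix, such as basement membrane, that access can be poor despite strong fluorescence, and you would plan on an unconjugated bridging antibody followed by gold against the bridge's species. Your epitope projects into the gut lumen, well away from the basement membrane, so the standard secondary is appropriate. Block, incubate with your primary, wash, add gold anti-rabbit IgG, then wash and fix. Compare the microvillar tips of neighboring cells, using a section without primary to assess background.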